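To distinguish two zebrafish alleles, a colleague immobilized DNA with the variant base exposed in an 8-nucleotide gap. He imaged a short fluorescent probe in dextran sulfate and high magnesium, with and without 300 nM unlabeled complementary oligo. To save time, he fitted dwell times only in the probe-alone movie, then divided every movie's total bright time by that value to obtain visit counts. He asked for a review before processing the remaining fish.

The division is the step to change. It assumes that visits last equally long in every movie. Yet 100–600 nM of complementary oligo can make a short probe leave much sooner, although the construct offers no designed toehold. If dwell halves, his calculation reports half the true visits and credits the whole loss to blocked sites.

He should count events directly and refit dwells in every condition, using separate concentration series, zero included, for the matched oligo and a one-base mismatch. For a double exponential, he should weight the lifetimes by their populations: τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). A rising plot of 1/τ against concentration reveals shortening. The effect has not appeared consistently across labs, so that plot should decide whether his shortcut survives.

He also needs faster frames to catch brief events, and a last oligo-free movie to confirm that sites remain. For genotyping, he should compare localizations per molecule at the concentration giving the clearest match-to-mismatch contrast, and validate on fish of known genotype.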